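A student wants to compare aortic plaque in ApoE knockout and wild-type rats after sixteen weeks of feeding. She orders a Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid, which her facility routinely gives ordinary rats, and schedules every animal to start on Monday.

**What could go wrong?** Every knockout could die suddenly within two weeks, apparently from pulmonary edema brought on by lipid overload.

**Why is the facility's experience no reassurance?** Wild-type rats clear lipoproteins normally and tolerate this diet for months. Knockouts clear them poorly.

**What should she do?** She should use chow, or pilot a milder diet in a few knockouts for at least four weeks, checking breathing twice daily and euthanizing any that struggle. Evidence is thin and laboratories' results differ, so she must verify survival in her own line.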